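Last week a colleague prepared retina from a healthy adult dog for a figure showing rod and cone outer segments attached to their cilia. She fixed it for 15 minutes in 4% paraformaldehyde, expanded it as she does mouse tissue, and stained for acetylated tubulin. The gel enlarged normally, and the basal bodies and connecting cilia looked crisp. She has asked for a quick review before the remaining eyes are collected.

These images cannot yet support the figure. Canine cilia survive brief fixation even when the attached outer segments are severely disrupted, and neither tubulin nor gel size reveals that failure. She should label rhodopsin and cone arrestin and look for breaks or patchy swelling alongside an unexpanded section.

The essential revision is to fix the remaining eyecups for 3 hours in 4% paraformaldehyde and transfer them to 2% for another 24 hours. Punching and removal of the pigment epithelium should wait until afterward. She can then anchor and embed as before, making sure denaturation in SDS lasts 90 minutes at 95°C.

She should expect better rod and cone preservation with similar enlargement. To verify the latter, she can divide the connecting cilium's tubulin width by the mouse reference of 201 nm, which should give around 3.8 if that width is conserved. Centrin should remain within the axoneme and CEP290 around it.

The benefit rests on visual assessment, and antibody brightness may differ, so she should inspect the first new preparation before continuing.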